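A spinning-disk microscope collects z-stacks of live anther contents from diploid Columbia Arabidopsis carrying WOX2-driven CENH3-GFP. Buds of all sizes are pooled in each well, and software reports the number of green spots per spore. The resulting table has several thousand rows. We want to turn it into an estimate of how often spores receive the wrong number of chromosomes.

A pooled histogram would report normal young spores as having lost four chromosomes. To see why, write the count as

D = vN − M + A.

Here N is chromosome number, v is the fraction of centromeres visibly labeled, M is dots lost through merging, and A is autofluorescent dots.

Meiocytes, tetrads and young microspores typically have A = 1, even without a transgene, until the mid-uninucleate stage. WOX2 labeling starts only at the late uninucleate stage, so young spores have v = 0 and D = 1, whatever N is. From pollen mitosis onward, doublets, diffuse labeling and condensed nuclei break the relationship again.

Only late uninucleate spores combine A = 0, v near 1 and one decondensed nucleus, giving D = N − M. Therefore, give the software only enlarged, vacuolate, single-nucleus spores without doublets, in three replicates of at least 100. Compare their distribution with a normal diploid's. Since M only subtracts, six dots indicate gain, whereas four do not establish loss.

Results vary between labs, so verify this window by imaging reporter and nontransgenic bud series with identical settings.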